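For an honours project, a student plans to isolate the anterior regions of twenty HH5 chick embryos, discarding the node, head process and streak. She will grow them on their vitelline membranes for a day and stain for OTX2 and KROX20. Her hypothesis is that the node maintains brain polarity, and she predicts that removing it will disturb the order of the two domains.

The usual approach is to leave the cut open inside a roomy barrier, but this can reverse the markers whether or not her hypothesis is true.

**Question 1. How can normally patterned tissue end up backwards?**

Excision divides the neural plate. Its halves fold separately, grow forwards, collide and protrude back into the empty slot. Within a day, the brain is often inverted and inside out, with two to four OTX2 patches behind KROX20. She would be attributing a tissue movement to lost signalling.

**Question 2. How should she prepare the cultures?**

Using filter-paper culture, she should cut just ahead of the node and axial mesendoderm, back along both sides of the streak beyond the prospective neural plate, then diagonally outwards and backwards through the area opaca. She then removes that tissue and clears yolk and saline from explant and membrane.

The next two actions matter most. She pushes the sides together with an eyelash knife until they touch. With a soldering iron at about 250°C, she then burns small spots in the membrane close around the whole explant, restraining extraembryonic spreading so the midline can heal. Finally, she confirms contact, records orientation and incubates for about 24 hours.

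Both actions are needed because they have only been tried together, with no measured inversion rates. Pilots should identify a burn distance that holds the seam without scorching.

**Question 3. What would let her draw a conclusion?**

She should look for a healed midline and investigate any reversal by time-lapse imaging. Tightly confined intact embryos should pattern normally, while stage-matched explants retaining the node test its contribution. Every explant needs a CHORDIN co-stain, with positives analysed separately. Roughly a third may lack KROX20 at this stage and cannot be scored for order. OTX2 ahead of KROX20 in CHORDIN-negative explants would show only that the node is dispensable for coarse patterning after excision.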